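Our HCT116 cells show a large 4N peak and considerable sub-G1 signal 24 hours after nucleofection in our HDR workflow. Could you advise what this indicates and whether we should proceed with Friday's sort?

This most likely indicates G2/M arrest with apoptosis, and I would postpone Friday's sort unless the cells have clearly recovered by the day before.

If your workflow includes nocodazole or another synchronizing drug, that is the first suspect. A 4N peak is expected during a nocodazole block, but should largely resolve within several hours of washout. Persistence suggests incomplete washout or mitotic slippage, which can produce tetraploid clones. Otherwise, the likely cause is a damage response to Cas9 cutting, donor DNA or the pulse, since HCT116 has functional p53. DNA-PK inhibitors can worsen it.

For now, wash off any drug, add fresh medium, and repeat the profile at 48 to 72 hours with strict singlet gating, as G1 doublets mimic 4N cells. Compare untreated, pulse-only and drug-only cells if available. Phospho-histone H3 staining will distinguish mitotic arrest from G2 arrest or slippage.

Proceed if the G1 peak has returned, cell numbers are rising and viability exceeds about 80%. Sort live singlets into conditioned medium, keep an unsorted backup, and check the clones' ploidy. If not, wait until days 5 to 7, which usually gives a cleaner knock-in signal anyway. An early sort for a transient marker cannot wait that long, so collect those cells in bulk.

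Should they fail to recover, repeat without synchronization, using Cas9 RNP and half the donor.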